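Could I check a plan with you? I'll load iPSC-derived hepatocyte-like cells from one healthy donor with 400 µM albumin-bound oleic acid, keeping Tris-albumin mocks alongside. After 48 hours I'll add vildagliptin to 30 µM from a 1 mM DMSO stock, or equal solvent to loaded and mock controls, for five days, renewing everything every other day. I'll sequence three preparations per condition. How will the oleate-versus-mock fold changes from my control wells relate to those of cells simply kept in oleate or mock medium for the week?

They probably won't match, and you shouldn't treat one as a stand-in for the other. Your controls will measure the oleate response of cells under substantial solvent stress.

What caught my eye is the dilution. Getting 30 µM from a 1 mM stock means adding 30 µL per mL, so those wells will spend five days in 3% DMSO, roughly 0.4 M. At 0.1% I wouldn't worry. Hepatic cultures are sometimes kept in 1–2%, but precisely because it changes their differentiation and metabolism. At 3%, I'd expect broad transcriptional changes, including in lipid handling, and possibly some cell loss.

Would that cancel, since the mocks get it too? It would if DMSO shifted each gene by the same factor with or without oleate. But it acts on the metabolic and stress pathways that determine how cells handle fat, and it's present for five of the seven days. Strong oleate responders such as PLIN2 may well keep their direction, but I'd expect effect sizes and the gene list to shift, in ways I can't predict gene by gene. Your vildagliptin comparison would be solvent-matched, but made in that same altered model.

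I'd make a 30 mM stock, which vildagliptin's solubility allows, and use 0.1% DMSO throughout. It also dissolves in water, so you could drop DMSO altogether. Either way, your control fold changes should then be close to those from plain oleate and mock medium.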